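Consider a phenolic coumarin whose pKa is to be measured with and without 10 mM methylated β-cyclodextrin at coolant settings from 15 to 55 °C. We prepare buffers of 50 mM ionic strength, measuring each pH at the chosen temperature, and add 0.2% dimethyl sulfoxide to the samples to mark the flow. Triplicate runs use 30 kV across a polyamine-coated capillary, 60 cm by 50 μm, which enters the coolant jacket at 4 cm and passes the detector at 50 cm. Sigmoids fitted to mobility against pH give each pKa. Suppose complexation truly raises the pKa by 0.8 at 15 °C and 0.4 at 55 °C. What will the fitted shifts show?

Let's start with how sensitive the answer is to temperature. The shift falls by 0.4 over 40 degrees, or 0.01 per degree, so we would need to misjudge the average temperature by about ten degrees to be wrong by 0.1.

Could Joule heating and the uncooled inlet do that? We have 500 V/cm across a 50 μm bore, and with a conductivity of roughly 0.4 S/m we get about 40 μA, or 2 W per metre, somewhat more when hot. Inside the jacket, that warms the buffer by a few degrees. The first 4 cm may sit far from the coolant setting, but it is only 8% of the distance to the detector. Even if it is 25 degrees off, it moves the path average by about two degrees. Together these give us an error of roughly 0.03 to 0.05 in the shift. Heating also moves the buffer pH and the free coumarin's pKa, but almost equally with and without the neutral cyclodextrin, so those effects largely cancel when we subtract.

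Next we might worry that cyclodextrin slows the anion, through both binding and viscosity, and that this could look like reduced ionisation. At a fixed excess of host, though, mobility against pH remains a single sigmoid. Slowing lowers its plateau, which we fit separately for each condition, while the midpoint gives the apparent pKa at 10 mM host. That is the shift we are after, although it need not equal the limit for fully bound coumarin. The DMSO stays neutral even if it binds weakly, so it still corrects for changes in flow.

We should therefore see fitted shifts close to +0.8 at 15 °C and +0.4 at 55 °C. They may be off by a few hundredths, with the trend slightly flattened, but the approximate halving on warming should come through clearly.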